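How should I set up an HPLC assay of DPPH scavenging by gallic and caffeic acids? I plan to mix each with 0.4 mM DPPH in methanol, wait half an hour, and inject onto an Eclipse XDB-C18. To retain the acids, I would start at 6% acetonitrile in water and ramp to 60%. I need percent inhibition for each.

That gradient can itself reduce DPPH to DPPH-H, so a shrunken peak doesn't prove scavenging. Using eluents without acetic acid, inject fresh DPPH alone under your gradient and isocratic 60% acetonitrile, at equal flow and volume. Read the radical at 517 nm and DPPH-H at 330 nm.

If they agree, keep 0.4 mM. If the gradient yields less radical and more DPPH-H, find where their ratio plateaus across 0.5–2.5 mM, excluding detector saturation. Try working there first, say at a final 2.5 mM for a plateau from 2 mM. Recheck, then calculate inhibition against a same-gradient DPPH-only control.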